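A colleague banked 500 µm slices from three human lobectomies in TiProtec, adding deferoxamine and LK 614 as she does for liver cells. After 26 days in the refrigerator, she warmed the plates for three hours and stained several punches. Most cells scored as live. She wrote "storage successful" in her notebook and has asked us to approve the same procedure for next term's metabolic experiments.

The staining does not support approval, because it shows only that membranes survived. Her iron chelators protect hepatocytes, but in lung slices stored this long and rewarmed in the same liquid, they can cut metabolic activity severalfold while the live fraction looks no different. She should drop both from the recipe.

The effect has little independent confirmation and its cause is unknown, so she should verify it as follows.

1. Rest new slices overnight and measure each donor's fresh Alamar Blue signal.
2. Randomize 4 mm punches from the same slice to TiProtec with or without chelators, and keep them at 4 °C for her full 26 days.
3. Rewarm as before, then assay triplicates for two hours in warm, phenol-red-free DMEM/F-12.
4. Compare 100 × (stored − blank) / (fresh − blank) within each donor.

Even without chelators, she should plan on losing nearly half the activity. If she wants to retain them, she can add a group rewarmed in chelator-free solution, but that remedy is untested.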